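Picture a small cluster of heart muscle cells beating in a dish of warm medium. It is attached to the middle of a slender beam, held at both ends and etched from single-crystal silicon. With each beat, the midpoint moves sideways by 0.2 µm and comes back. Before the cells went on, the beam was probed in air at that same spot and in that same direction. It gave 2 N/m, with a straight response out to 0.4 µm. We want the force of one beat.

Now, can we carry a stiffness measured in air into a dish of liquid? That depends on what the beam is made of. If it were a fine printed elastomer such as IP-PDMS, we could be wrong by a factor of about six, because immersion alone can soften those beams that much. One untested idea is that liquid relaxes tension left by shrinkage. For such a beam we would calibrate submerged, and we would trust that result over a model that leaves out prestress.

But look at our material. Crystalline silicon does not take up water or swell, and its modulus barely changes between room and body temperature. Liquid will damp its vibrations and lower its resonant frequency, but the static spring constant stays essentially the same, and a heartbeat is very slow compared with that resonance.

So we use Hooke's law with the number we were given. The displacement falls inside the tested range, and the load acts where the probe did. Two newtons per meter times 0.2 micrometers gives 400 nanonewtons for the cluster, and that is what we report.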